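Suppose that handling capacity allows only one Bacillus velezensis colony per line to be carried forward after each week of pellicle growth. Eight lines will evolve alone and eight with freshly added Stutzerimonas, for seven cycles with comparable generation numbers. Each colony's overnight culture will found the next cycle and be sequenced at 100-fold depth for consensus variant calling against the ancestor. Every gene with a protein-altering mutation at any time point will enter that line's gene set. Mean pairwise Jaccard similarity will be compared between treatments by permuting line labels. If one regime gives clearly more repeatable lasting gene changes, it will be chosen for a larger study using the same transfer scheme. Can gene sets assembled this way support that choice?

My first worry is that pooling every time point could mix lasting changes with variants that appear and then vanish. In population samples it would, and competition from Stutzerimonas might alter that turnover. Here, though, the sequenced culture comes from one colony and also founds the next cycle. A mutation in that colony's founding cell is inherited by the whole line, with no ancestral competitors left to displace it. Barring rare reversion or deletion, the cumulative set should equal the final set.

Could the overnight culture add transient calls? A new mutant would have to reach a majority during that brief growth, which should be exceptional. At 100-fold depth, clonal variants should be easy to call. Both treatments are also sequenced from isolated Bacillus colonies, so the partner's abundance in the pellicle should not affect detection.

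Next I wonder about drift. Picking one colony fixes passengers and loses many beneficial mutations, which may keep similarity low. But selection during each week still influences which genotype is picked, and the larger study will use the same bottleneck. That randomness is part of the repeatability I want to predict.

Unequal mutation counts could affect Jaccard similarity too. Comparable generation numbers remove the obvious difference in opportunity. If one regime still accumulates more scattered mutations, its lasting changes really are less repeatable by this measure. That would complicate a claim about stronger selection, but the choice does not require that claim.

Finally, the 28 pairs within each treatment are not independent. Permuting whole line labels preserves their dependence, and eight lines per group allow 12,870 assignments. Seven cycles may yield too few shared genes to separate the regimes, but the rule of acting only on a clear difference already allows for that outcome.

I conclude that these gene sets can support the choice, because the transfer scheme makes the recorded mutations heritable throughout each line. I would go ahead as planned.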